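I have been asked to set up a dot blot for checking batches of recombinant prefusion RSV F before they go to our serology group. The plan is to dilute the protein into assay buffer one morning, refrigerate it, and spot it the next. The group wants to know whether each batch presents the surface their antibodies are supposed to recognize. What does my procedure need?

I need to measure shape as well as amount. In suspensions of a cold-sensitive clinical RSV isolate, a refrigerated day takes away over half of the prefusion signal and essentially all infectivity without changing total F. Holding at 20 °C does less harm. That is whole virus, though, so I should treat this protein's cold stability as unknown.

I'll split one dilution between 4 °C and 20 °C for a day, then spot both beside a fresh dilution, using triplicate 2 µL spots. One membrane gets AM22 at 1:500 for prefusion F. Its twin gets palivizumab at 1:1000 for total F, which by itself would pass even a refolded batch. After HRP anti-human IgG at 1:5000 and chemiluminescence, I'll calculate AM22/(AM22 + palivizumab) relative to the fresh dilution.

An unharmed sample should score close to 1, and that result at 4 °C keeps the fridge in my procedure. Otherwise I'll specify 20 °C if it holds the signal, or dilution just before spotting if both stored samples decline.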